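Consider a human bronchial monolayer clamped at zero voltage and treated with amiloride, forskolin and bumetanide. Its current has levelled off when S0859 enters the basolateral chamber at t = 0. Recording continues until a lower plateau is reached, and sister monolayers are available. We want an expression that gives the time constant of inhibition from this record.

A single exponential fitted from t = 0 would give a distorted time constant, because two responses overlap. Reduced bicarbonate uptake produces a decay of amplitude A toward a plateau I∞. S0859 also evokes a small, passing rise, B(t). After mixing,

I(t) = I∞ + A·exp(−t/τ) + B(t).

Bumetanide has already removed over half the CFTR current and A is modest, so even a small B can mimic a delay. Since B survives CFTR block, a sister monolayer given CFTRinh-172 reveals it. That monolayer's change from baseline is

C(t) ≈ B(t) − D(t),

where D is any sustained inhibition of CFTR-independent current. Three solutions follow.

First, fit only times after the rise in C has ended, when B ≈ 0.

Second, make B ≈ 0 with apical CaCCinh-A01, confirming that the rise disappears and CFTR current is intact. This drug sensitivity suggests, without proving, that calcium-activated chloride channels carry B.

Third, calculate I − C ≈ I∞ + A·exp(−t/τ) + D(t). This recovers the decay only when D = 0, meaning that C returns to baseline. Even then it is approximate, as CFTR block alters chloride's driving force.

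In each case, τ should withstand a later starting point, and it remains apparent because it includes drug access.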